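Dear student,

Anyone who reads all the collagen on an electrode array removed from the brain as scar may greatly overestimate fibrosis. The brain's normal covering, the pia, contains collagen too, and can peel away onto the tips during removal.

Similarly, the macrophage marker F4/80 also stains dendritic cells in the brown fat of chilled mice. These probably supply most of the division attributed to macrophages. Both signals are real, but each has more sources than its usual name admits. Now to your project.

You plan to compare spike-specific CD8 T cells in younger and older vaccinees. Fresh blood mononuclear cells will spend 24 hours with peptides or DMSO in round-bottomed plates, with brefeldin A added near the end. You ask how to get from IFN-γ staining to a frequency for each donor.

IFN-γ is your collagen or F4/80: if it alone defines the population, every other source joins the count. Over a day, IFN-γ from peptide-specific cells sets off MAIT, γδ and NK cells, which can outnumber the true producers. Most MAIT cells carry CD8, and their abundance varies with age, so you could mistake a difference in blood composition for one in memory.

Subtracting DMSO won't help, since bystanders fire only after a peptide response, and they pass a CD69 gate too. Shorten the stimulation to about eight hours if you can. Otherwise, take live CD3+ singlets, discard TCRγδ+ and Vα7.2+CD161-high cells, and then gate CD8. Calculate the IFN-γ+ fraction of those remaining cells, and subtract the identically gated control.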